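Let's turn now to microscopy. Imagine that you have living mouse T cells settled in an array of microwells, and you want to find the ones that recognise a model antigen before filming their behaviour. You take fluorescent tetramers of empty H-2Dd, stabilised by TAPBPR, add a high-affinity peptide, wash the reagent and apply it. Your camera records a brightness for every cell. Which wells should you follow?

That brightness arises when receptors grip peptide-filled MHC molecules. But chaperoned H-2Dd accepts even your excellent peptide slowly. Stop at an hour and TAPBPR is still aboard, however thoroughly you wash, so real responders may look dim. Half-maximal staining takes roughly two and a half times more tetramer. We know that for only one peptide, so titrate your own.

What should you do? Supply ten peptide molecules per MHC monomer and wait overnight at 4 °C. After blocking and washing, run a gel against an unloaded sample. Start imaging when the TAPBPR band has vanished.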